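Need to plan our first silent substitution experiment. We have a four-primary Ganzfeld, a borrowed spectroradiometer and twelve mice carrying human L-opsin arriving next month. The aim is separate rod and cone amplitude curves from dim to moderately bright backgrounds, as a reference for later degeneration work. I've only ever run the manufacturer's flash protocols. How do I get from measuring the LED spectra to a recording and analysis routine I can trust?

Build a matrix converting LED outputs into photoreceptor excitations, then validate it in two or three mice.

- Measure each warmed-up LED's spectrum and linearity at eye position.
- Weight quantal spectra by pigment templates (S 360, rod 498, L about 560 nm), corrected for mouse lens transmission. Confirm genotypes, since heterozygous females retain M-opsin.
- Solve for rod and L-cone isolation, keeping contrasts constant across backgrounds, then remeasure the output.
- Dark adapt overnight and record 8 Hz sine waves from about 0.1 to 100 cd/m² in half-log steps, adapting for several minutes at each.
- Extract Fourier amplitude and phase, accepting responses three times the noise at neighbouring frequencies.

Cone responses should vanish in dim light and rod responses fade as it brightens. Otherwise, recheck the silencing first. At about 2.5 to 10 cd/m², however, rod stimuli can give a sizeable inverted cone-like response, which needn't mean faulty calibration. Labs differ on this, so check whether your phase is roughly opposite to the L-cone response at each background. Report inverted levels separately, since they would distort your rod curve.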